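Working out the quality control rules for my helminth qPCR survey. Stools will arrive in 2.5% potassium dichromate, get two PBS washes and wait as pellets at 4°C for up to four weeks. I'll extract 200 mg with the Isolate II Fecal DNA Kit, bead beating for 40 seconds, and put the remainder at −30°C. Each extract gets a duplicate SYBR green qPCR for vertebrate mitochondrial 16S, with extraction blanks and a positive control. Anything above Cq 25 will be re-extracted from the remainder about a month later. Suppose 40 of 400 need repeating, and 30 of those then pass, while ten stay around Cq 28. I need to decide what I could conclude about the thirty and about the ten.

Your repeats will have been frozen without preservative, so storage damage is worth considering. Moving from Cq 25 to 28 requires roughly an eightfold loss, which is unlikely for a short mitochondrial target after a month at −30°C and one thaw. The ten also failed before freezing.

Faecal kits assume ordinary stool, whereas yours may carry residual dichromate, which can inhibit PCR, and washing can remove free host DNA. Host shedding also varies naturally. Any of these could account for three cycles.

The control also reports on easily lysed host material, so it cannot show that 40 seconds of beating opened tough helminth eggs. That limit applies to all 400 samples and needs a known egg-positive stool to check.

Assuming clean blanks, you can accept the thirty and use their passing extracts. Their first failures most likely reflect extraction or subsampling variation, including ordinary scatter for those near Cq 25. The ten have reproducibly low amplifiable host DNA, which you should not blame on freezing or equate with absent helminths. Run a tenfold dilution with an external spike to distinguish inhibition from scarce template. Keep specific helminth positives, but report their negatives as indeterminate unless resolved. That leaves 390 of 400 passing.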